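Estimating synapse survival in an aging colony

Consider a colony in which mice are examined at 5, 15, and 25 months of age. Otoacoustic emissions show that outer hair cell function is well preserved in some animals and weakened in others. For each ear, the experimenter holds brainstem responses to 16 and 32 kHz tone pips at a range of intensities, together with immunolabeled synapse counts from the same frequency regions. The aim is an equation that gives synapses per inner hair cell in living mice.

Build the equation on a moderate stimulus: synapses = b0 + b1 × A, where A is wave 1 amplitude at 60 dB SPL. Uneven hair cell function makes 80 dB seem safer, but for diffuse loss both that amplitude and the growth slope give poorer predictions. At 60 dB, wave 1 rivals the best envelope following response, with a typical error of about two synapses. Where peaks are faint, average longer before increasing intensity. This guidance has a narrow evidence base, so confirm the level using animals withheld from fitting.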